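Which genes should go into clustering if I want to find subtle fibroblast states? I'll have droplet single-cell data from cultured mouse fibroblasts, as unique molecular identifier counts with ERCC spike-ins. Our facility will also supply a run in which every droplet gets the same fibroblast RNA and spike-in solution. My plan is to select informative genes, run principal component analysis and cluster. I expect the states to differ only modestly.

Best answer: The usual first move is to keep genes that beat a spike-in variance trend. That risks discarding the modest signals your clusters need. In certain droplet RNA-solution controls, ERCCs carry extra noise, sometimes a lot, whereas natural genes show little beyond Poisson counting noise after adjustment for droplet totals. Findings vary by lab, so consult your facility run.

For its n droplets, get the mouse-only totals N_i. Skipping these would make uneven capture look like gene noise. Convert each feature's counts k_i into M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), then compare gene and spike-in V/M at equal mean count μ. Genes around 1 support a V = M baseline, and any spike-in excess means leaving the spike-ins out. Genes distinctly higher need their own curve, V/M = 1 + φμ, with φ fitted.

Next, rank genes by V/M in the cells. How reliably Poisson picks out biological variation remains open, and solutions miss noise from breaking cells apart. As a first attempt at a stricter cutoff, cluster on genes clearly above 1 + 0.01μ or your fitted curve, whichever is higher.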